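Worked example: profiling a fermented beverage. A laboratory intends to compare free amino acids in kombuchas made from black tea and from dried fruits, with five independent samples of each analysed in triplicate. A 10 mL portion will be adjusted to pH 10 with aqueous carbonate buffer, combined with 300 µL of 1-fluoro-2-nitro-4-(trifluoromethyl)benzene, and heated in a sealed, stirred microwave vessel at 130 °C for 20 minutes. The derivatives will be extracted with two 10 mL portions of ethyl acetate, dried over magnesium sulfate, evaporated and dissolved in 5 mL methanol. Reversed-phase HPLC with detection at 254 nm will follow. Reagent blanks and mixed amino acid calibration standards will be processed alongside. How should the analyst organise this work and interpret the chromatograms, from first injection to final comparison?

The analyst should identify and quantify each amino acid against the processed standards, then compare the kombuchas using five independent values per type.

Begin with a solvent injection and the reagent blank, which locates excess reagent and by-products such as its hydrolysis product, the nitrophenol. Next run the calibration series, using individual standards to assign any uncertain peaks. Inject the samples in random order, interleaving both types and repeating a blank and a mid-range standard about every ten injections to track carryover and drift.

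Assign peaks by retention time, confirming crowded regions by spiking, since other beverage components also absorb at 254 nm. Convert each area using that amino acid's own curve. The 10 mL portion ends in 5 mL of methanol, but standards carried through identically already include that factor. They also account for the differing extraction yields of the derivatives, which are carboxylates at pH 10. Report spike recoveries for both beverages, and list weak peaks as below the quantification limit.

The reagent's poor water solubility might seem to threaten incomplete labelling. However, 300 µL is roughly 2 mmol, whereas even a generous 1 g/L of amino acids supplies under 0.1 mmol per portion. Stirring at 130 °C improves both dissolution and reaction rate, and the excess droplets continually replenish the dissolved reagent. The standards react under the same conditions, so a reproducible shortfall in conversion is built into the calibration and does not make the samples read low. No co-solvent is needed.

Finally, average each sample's triplicates, which measure analytical precision. Report means and standard deviations for each type, and compare individual amino acids with Welch's t-tests, corrected for multiple comparisons. Differences that hold across the independent samples can be read as differences in free amino acid composition between the tea and fruit kombuchas.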